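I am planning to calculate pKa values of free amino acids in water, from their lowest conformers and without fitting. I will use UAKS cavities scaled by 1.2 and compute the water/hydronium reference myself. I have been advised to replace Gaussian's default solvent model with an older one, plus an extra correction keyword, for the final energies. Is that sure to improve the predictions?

Yes, on average it does, if the advice means D-PCM with explicit escaped-charge compensation. Your conditions are the ones for which the benefit is established. Left on the default IEF-PCM, your predictions will sit about two units too high overall. The replacement removes most of that shift and brings root-mean-square error down by roughly half a unit to one unit. It will not make every value accurate: misses near two units remain, and side chains fare worse, with arginine and tyrosine still overestimated.

Follow the recipe as a whole:

1. Obtain geometries with IEF-PCM and `6-31+G*`.
2. Request Gaussian 09 single points with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`.
3. Supply `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES` as extra PCM input. The first is the correction keyword, and the gain depends on it.
4. Choose M06-2X with `6-311++G**`. Enlarging the basis to `6-311++G(2df,2pd)` usually hurts, and with ωB97X-D the switch leaves you worse off.
5. Put water and hydronium through the same procedure, then convert each proton-transfer free energy using pKa = ΔG/(2.303RT) − 1.74.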